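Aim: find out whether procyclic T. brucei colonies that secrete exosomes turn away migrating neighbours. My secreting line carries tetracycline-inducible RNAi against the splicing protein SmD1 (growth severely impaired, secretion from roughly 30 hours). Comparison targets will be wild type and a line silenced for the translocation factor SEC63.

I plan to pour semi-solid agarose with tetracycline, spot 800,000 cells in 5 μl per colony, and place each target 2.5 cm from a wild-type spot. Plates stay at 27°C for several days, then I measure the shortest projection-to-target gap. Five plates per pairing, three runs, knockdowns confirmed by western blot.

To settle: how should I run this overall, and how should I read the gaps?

The obvious reading is that a wider gap around SmD1 targets than around both comparison targets means that the secreting colony repels its neighbours. Wild-type colonies already avoid one another at short range, so their gap is the baseline to exceed.

What could undo this is cell death. SmD1 is essential, and after several days on tetracycline many of those cells will be dying, so the neighbours might simply be avoiding a dead colony. However, SEC63 is also essential, and silencing it arrests and kills procyclics within a few days. That target supplies the same starting number of failing cells on the same plates. If death or debris were enough to repel, it would produce a wide gap too, so the design already tests this explanation.

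I will run it as planned, with one agarose batch per run, equal drying times and all pairings incubated together. I will photograph daily and measure coded images at a common time, once projections have reached the wild-type or SEC63 targets or turned aside. Each gap will run to the target's nearest edge, with a note of whether projections bent, stopped or made contact. Plates are the units of measurement, and I will compare pairings within each run and check that all three runs agree.

If projections keep well away from SmD1 but come close to SEC63 and wild type, the repulsion is specific to the SmD1 knockdown. Equally enlarged gaps around both knockdowns would indicate a general response to sick cells, and baseline gaps throughout would mean no detectable extra repulsion.

The straightforward reading holds: a reproducibly wider gap at SmD1 alone means that the secreting colonies turn neighbours away, and death alone does not explain it. Spotting purified exosomes would then be the follow-up to identify them as the signal.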